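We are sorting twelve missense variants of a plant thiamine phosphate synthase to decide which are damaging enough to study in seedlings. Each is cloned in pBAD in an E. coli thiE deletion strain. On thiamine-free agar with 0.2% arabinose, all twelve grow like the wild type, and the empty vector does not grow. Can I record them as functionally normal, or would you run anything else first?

Repeat the test without arabinose before classifying them. Thiamine is needed in very small amounts, so a poor enzyme made in bulk may satisfy the cell.

Wash the cells to limit vitamin carryover. Streak the variants and both controls on M9 with 0.2% glycerol and antibiotic, prepared with no further addition, with 0.02% arabinose, and with thiamine as a viability check. Base your calls on the first plate if the wild type grows well and the vector fails. Should the plant enzyme need induction, work upward from zero to the smallest sufficient dose.

Variants that need more induction than the wild type are impaired and belong on your seedling shortlist, together with any that grow only on thiamine. Those matching the wild type at low expression probably retain useful activity. If all twelve still grow, try glucose or a lower-copy plasmid, confirming that the wild type still complements.

I am reasoning from biotin enzymes, so let the paired plates show whether masking occurs with yours. Assays across several concentrations of purified protein will then help separate poor catalysis from poor stability.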